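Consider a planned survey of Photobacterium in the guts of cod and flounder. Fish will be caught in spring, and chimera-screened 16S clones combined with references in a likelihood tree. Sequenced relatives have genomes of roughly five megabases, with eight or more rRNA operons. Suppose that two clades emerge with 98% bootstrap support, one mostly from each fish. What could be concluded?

The tips would be single copies of a repeated gene. Wherever repeats diverge within a genome, a well-supported split may separate gene versions that live in the same cell. The two clades could therefore be two symbionts, or two operon types recovered unevenly from cod and flounder. Declaring host specialists would be premature.

This ambiguity is known in Endozoicomonas, and is worth testing for in Photobacterium. Place every 16S copy from complete genomes on the tree. If one strain contributes to both clades, the split can't indicate different symbionts. In that event, assign clones and references to copy types using diagnostic positions, and rebuild with one type at a time. Add parsimony and Bayesian analyses whatever the outcome, since methods can differ on about two-thirds of splits in filtered Endozoicomonas data. Conclude host specificity only for clades that every method retains.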